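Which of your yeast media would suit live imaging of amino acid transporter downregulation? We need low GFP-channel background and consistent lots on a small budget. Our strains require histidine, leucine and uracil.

I don't sell media, but I'd use yeast nitrogen base without amino acids, riboflavin and folic acid, available from suppliers such as Formedium. Omitting riboflavin removes most of the green background.

Make it up as labelled with 2% glucose, 20 mg/L histidine, 100 mg/L leucine and 20 mg/L uracil, adding 5 g/L ammonium sulfate if it is not included. Skip complete supplement mixes, whose amino acids can downregulate your transporter early. For Gap1, replace ammonium with 1 g/L proline.

Buy one lot of powder for the whole project, keep it dry, and filter sterilise the medium. If money is very tight, try ordinary nitrogen base first, as it is often adequate for bright fusions.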